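Why should a sample full of target give a feeble result? Peptides collected from immune molecules offer one answer. Routine desalting can carry detergents and polymers along with them, and these probably suppress the ionisation on which mass spectrometry depends. Peptides that are present then go unidentified.

Citrated blood plasma offers another. Its small solutes, possibly salts, reduce digestion by a protease. Even the most dilute runs are affected, so their agreement with each other proves little, whereas dialysis restores cleavage. Both procedures depend on what arrives alongside the target.

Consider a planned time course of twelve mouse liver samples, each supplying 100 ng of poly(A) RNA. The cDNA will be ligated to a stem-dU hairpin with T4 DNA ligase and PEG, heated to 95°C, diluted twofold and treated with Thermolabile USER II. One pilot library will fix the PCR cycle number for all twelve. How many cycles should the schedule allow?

Cycle number depends on usable template, which here comes from an enzyme working amid an earlier step's ingredients. The cDNA is the target, the old ligation mixture stands where the detergents and plasma solutes stood, and hairpin opening is the vulnerable step. The pilot would demand extra cycles, and the series could then agree nicely while consistently missing rare transcripts.

The size of the loss is particular to this system. USER II cleaves about 10% of ligated product in the heated mixture, against nearly all free adapter in ligation buffer. No inhibitor has been identified. A column costs about a tenth of the product but lifts cleavage to about 85%, giving some eightfold more opened template. Extra cycles are unlikely to replace that diversity.

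Keep the dU in the stem, which outperforms the loop. Purify each ligation on silica that retains short single strands, and elute in 16 µL water. Add 2 µL each of 10× CutSmart and USER II, digest at 37°C for 15 minutes, and purify again. Only then titrate the pilot, starting around 11 cycles.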